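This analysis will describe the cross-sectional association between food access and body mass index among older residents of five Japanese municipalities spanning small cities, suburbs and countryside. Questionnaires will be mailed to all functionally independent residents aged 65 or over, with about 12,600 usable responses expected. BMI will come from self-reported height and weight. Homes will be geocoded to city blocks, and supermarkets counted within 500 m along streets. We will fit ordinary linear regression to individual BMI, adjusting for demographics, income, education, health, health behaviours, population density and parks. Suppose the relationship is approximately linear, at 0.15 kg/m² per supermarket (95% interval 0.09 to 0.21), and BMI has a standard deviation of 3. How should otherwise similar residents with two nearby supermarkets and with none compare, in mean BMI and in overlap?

A difference of two supermarkets corresponds to 2 × 0.15 = 0.30 kg/m², with an interval of 0.18 to 0.42. Against a standard deviation of 3, that is 0.1 standard deviations. The question is whether any processing step distorts this enough to matter.

The questionnaire collects height and weight, but it also imports reporting error, since older people often give their earlier height and understate their weight. A shared bias cancels in the comparison. Erasing the difference would require reporting to differ by roughly 0.7 kg between otherwise similar people according to supermarket count, and there is little reason to expect that.

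Geocoding locates homes, but it also moves them to a block reference point, putting some shops on the wrong side of the 500 m limit, particularly in the countryside. This probably weakens the slope modestly. Even a true slope half as large again would leave about 94% overlap.

Counting shops also gives neighbours nearly the same exposure, while ordinary regression treats them as independent. Shared local influences on BMI could therefore make the interval too narrow. To reach zero, however, the standard error would have to grow 2.5-fold, or the variance about sixfold. As a rough illustration, 100 respondents per neighbourhood with a residual correlation of 0.01 would double the variance, giving an interval of about 0.13 to 0.47. Neighbourhood-clustered errors are sensible, but they would change neither the estimated difference nor the overlap.

Residents with two nearby supermarkets should thus average about 0.30 kg/m² higher than similar residents with none, or roughly 0.7 kg at a height of 1.57 m. Assuming approximately normal distributions with similar spread, the groups overlap by about 96%, and a randomly chosen resident with two supermarkets has the higher BMI only about 53% of the time. This is a small average association that says almost nothing about an individual and does not establish causation.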